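An antibody against the surface sugar heparan sulfate should leave sugar-deficient hamster cells unstained. Sometimes it lights up a minority, and a few weeks later most of the culture. The origin of these cells is unknown, but their spread makes binding tests underestimate the sugar's importance.

A bacterial antiviral system, cloned on a plasmid, may likewise be recovered only in mutated, inactive forms. Possibly the intact system injures the cloning strain. The mechanisms may differ, but in both cases propagation yields a population lacking the property it was meant to have.

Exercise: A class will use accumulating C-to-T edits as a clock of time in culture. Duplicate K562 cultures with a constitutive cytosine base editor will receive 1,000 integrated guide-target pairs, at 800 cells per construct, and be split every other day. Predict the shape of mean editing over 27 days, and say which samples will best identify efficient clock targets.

Solution: The record is held by competing cells, and if recording has a price, poor recorders will become more common. They correspond to the stained hamster cells and inactive plasmids. Their unedited targets dilute the record, so an old culture could read as young.

Expect a rise, a plateau and quite possibly a fall. The analogies cannot supply dates, but in this system editing can decrease, with growing disagreement between replicates, from about three weeks. High coverage does not prevent it, and toxicity is an unconfirmed explanation.

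Sample days 3, 6, 10, 14, 17, 21 and 27, and trust the clock only while it rises. To identify efficient targets, check that days 10–17 are near maximal and concordant, then divide summed edited reads by summed total reads across those days within each replicate.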